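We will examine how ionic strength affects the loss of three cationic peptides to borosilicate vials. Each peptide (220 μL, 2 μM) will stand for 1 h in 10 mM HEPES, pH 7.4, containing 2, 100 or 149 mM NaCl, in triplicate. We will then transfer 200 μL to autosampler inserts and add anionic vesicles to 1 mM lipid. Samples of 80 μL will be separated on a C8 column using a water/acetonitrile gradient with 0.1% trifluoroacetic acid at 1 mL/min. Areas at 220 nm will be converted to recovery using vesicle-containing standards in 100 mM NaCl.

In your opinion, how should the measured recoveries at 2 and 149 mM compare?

The standards contain 100 mM NaCl while the samples span 2 to 149 mM, which raises the question of whether salt changes the peak area for a given amount of peptide. To do so, it would have to alter retention, coelute with the peptide or change losses after transfer. None is likely here. Sodium chloride passes through C8 near the void volume, and an 80 µL injection amounts to about five seconds of flow. The peptides are retained and later elute in the same acetonitrile and trifluoroacetic acid whatever their original buffer. Anionic lipid, in roughly 500-fold excess, should keep them off the insert walls at all three salt levels. The single calibration is therefore adequate, and differences in recovery will reflect loss before the vesicles were added.

Borosilicate is negatively charged at pH 7.4, and each vial holds only 0.44 nmol of peptide, so adsorption can remove a substantial fraction. Allowing for the buffer, raising NaCl from 2 to 149 mM shortens the screening length from roughly 4 nm to 0.8 nm and supplies sodium ions that compete for surface sites.

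I would expect recovery to be lower at 2 mM and higher, though still incomplete, at 149 mM. The gap may be small for strongly amphipathic peptides, because salt also reduces repulsion between adsorbed molecules and leaves nonelectrostatic binding intact. Similar recoveries would therefore indicate that adsorption of that peptide is insensitive to salt over this range.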